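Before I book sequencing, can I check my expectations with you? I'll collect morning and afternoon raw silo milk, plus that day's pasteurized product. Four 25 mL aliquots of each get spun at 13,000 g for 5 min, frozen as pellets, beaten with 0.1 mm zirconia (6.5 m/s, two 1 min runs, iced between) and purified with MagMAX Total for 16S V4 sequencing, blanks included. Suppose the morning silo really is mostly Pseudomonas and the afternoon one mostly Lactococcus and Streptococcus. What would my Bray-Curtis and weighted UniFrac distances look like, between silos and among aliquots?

What I notice first is that you're comparing an easily lysed Gram-negative with thick-walled Gram-positive cocci, so incomplete lysis could understate Lactococcus and Streptococcus. To erase the contrast, though, extraction would have to miss nearly all of those cells, and two minutes with 0.1 mm zirconia at 6.5 m/s is a vigorous treatment that opens them well. Even if they made up 90% of the afternoon community and were recovered at half the efficiency of everything else, they would still give about 82% of its reads.

I'd therefore expect a large separation between silos. As rough estimates, Bray-Curtis on relative abundances should be 0.7 to 0.95, depending on how much of the community they share, against 0.05 to 0.15 among aliquots of well-mixed milk. Aliquots may scatter a little more if bacterial counts are low.

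Weighted UniFrac should agree, because most of the abundance moves between different phyla, across long branches of the tree. Its numerical value depends on your tree and whether you normalize, but between-silo distances should be several times those among aliquots. On an ordination, you should see two tight raw milk clusters, well apart along the first axis.

The spread within each set of four measures your technical repeatability, and the gap between sets will show that these two milks differ by far more than that. The design should resolve this comfortably, so go ahead and book the run.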